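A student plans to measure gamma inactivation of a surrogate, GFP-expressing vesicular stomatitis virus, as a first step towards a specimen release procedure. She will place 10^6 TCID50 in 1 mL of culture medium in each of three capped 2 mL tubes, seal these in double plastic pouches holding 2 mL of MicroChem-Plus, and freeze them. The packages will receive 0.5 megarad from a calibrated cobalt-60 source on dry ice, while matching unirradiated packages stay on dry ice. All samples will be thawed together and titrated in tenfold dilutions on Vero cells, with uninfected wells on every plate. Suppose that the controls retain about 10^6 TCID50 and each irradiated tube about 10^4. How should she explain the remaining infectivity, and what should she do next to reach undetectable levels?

Her 0.5 megarad is 5 kGy, and a two-log fall implies about 2.5 kGy per tenfold reduction. That is reasonable for a frozen RNA virus of this size. Freezing restricts radical diffusion, so killing depends largely on random direct damage. An average of 4.6 lethal hits per particle leaves 1% unhit, with no resistant population needed.

You might wonder whether the surrounding disinfectant shields the tubes. Cobalt-60 photons need roughly 11 cm of water to halve their primary intensity, whereas 2 mL in a pouch forms a layer a few millimetres thick. That removes roughly 1–2%, worth a few hundredths of a log against the four logs remaining. Disinfectant leaking into tubes could exaggerate killing, but the full titre in identically packaged controls argues against that.

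She should explain the survivors as the ordinary result of an insufficient dose, and next run 1, 1.5, 2, 2.5 and 3 megarad in the same packaging, keeping dry ice present throughout. If the decline stays log-linear, 1.5 megarad leaves about 1 TCID50 per tube, so some tubes would still be infectious. Two megarad leaves about 0.01 and should usually give undetectable virus, while 3 megarad provides a substantial margin. Because titration samples only part of each tube, she should confirm negatives by culturing the whole volume and passaging it, watching for GFP and cytopathic effect alongside a low-level spiked control. A release dose will then need validation for the actual agent, specimen type and highest expected titre.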